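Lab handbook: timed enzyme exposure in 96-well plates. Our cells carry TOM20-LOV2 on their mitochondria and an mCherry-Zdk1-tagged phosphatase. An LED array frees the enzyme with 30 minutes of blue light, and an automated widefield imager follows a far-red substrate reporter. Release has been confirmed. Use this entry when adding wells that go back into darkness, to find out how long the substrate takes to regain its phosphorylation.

The usual approach is to call a well "off" after three dark minutes and average it. LOV2 does reset by then, but plain TOM20-LOV2 tends to aggregate, so the enzyme may remain cytosolic.

1. Pilot the full exposure, because good release does not establish recapture. Evidence for this failure is qualitative and comes from one other cargo in one cell line.
2. If return is incomplete, insert moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2 to limit aggregation. Image moxBFP last, since exciting it activates LOV2.
3. Image at least twice the cells you need, since about half may fail even with this anchor.
4. Use dim light, step it down, and allow about half an hour of darkness, giving cargo time to rebind.
5. Track each cell's minimum mCherry intensity away from the nucleus and dense mitochondria, to isolate cytosol. Correct for bleaching and calculate the recovered fraction, (lit − final)/(lit − baseline).
6. Score the reporter only where that fraction approaches 1 and mitochondria visibly regain cargo. Report exclusions. Otherwise, stranded phosphatase will look like slow rephosphorylation.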